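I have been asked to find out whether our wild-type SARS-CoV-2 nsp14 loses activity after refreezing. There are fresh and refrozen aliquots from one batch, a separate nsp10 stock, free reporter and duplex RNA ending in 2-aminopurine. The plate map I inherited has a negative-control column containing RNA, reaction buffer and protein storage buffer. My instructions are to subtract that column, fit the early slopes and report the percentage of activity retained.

The usual approach is to call the negative control zero, and its flaw appears when that control can itself cut RNA. That would concern me with D90A/E92A plus nsp10. Some labs find that mutant inactive, yet it may retain slow activity, and anyone relying on it should check the separately purified subunits alone and mixed.

My control column contains no enzyme at all. There is no residual catalysis to subtract by mistake, so I can follow the instructions as written.

1. I will set up 10 µM duplex, 40 nM nsp14, 400 nM nsp10 and 2 mM magnesium at 30°C. Both aliquots will get the same partner stock, and all wells will get the same amount of storage buffer.
2. I will excite replicate wells at 310 nm and record at 380 nm, starting promptly and continuing until the fresh enzyme has plateaued. The control column should stay flat.
3. I will subtract that column and calculate conversion as (F − F_RNA)/(F_free − F_RNA). Here F_RNA is the control reading, and F_free comes from equimolar free reporter.
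4. I will fit the early linear part of each curve. A terminal reporter is released by one excision, so I do not expect the delay that a penultimate one produces. If the rise is too fast to fit, I will dilute both samples equally and repeat.
5. I will divide each slope by enzyme concentration and calculate retained activity as 100 × refrozen rate / fresh rate. Using slopes matters most here, because even a damaged aliquot may eventually reach the same plateau.
6. I will report that percentage with the replicate spread and assay conditions. If the refrozen sample is indistinguishable from the control, I will write "not detected" and give the detection limit.

The plate map can stay as it is.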